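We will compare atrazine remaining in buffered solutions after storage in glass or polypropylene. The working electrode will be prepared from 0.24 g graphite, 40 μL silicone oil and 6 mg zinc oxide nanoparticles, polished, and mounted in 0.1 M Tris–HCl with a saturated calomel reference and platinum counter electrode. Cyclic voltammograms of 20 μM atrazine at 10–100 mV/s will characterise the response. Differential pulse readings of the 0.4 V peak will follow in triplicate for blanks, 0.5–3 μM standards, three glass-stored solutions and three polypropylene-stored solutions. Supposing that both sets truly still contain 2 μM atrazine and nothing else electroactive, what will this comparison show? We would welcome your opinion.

The comparison should show no meaningful difference between glass and polypropylene, with both reading about 2 μM within replicate scatter. They present the same concentration to the same electrode, well inside the calibrated range.

Because the polypropylene samples come last, I considered whether a declining electrode response could mimic loss to the plastic. That would require a substantial fall between two adjacent sets of only nine scans each. These brief scans at 2 μM oxidise very little material, and a potential near 0.4 V is mild for graphite paste and does not oxidise zinc oxide. The electrode will also already have been cycled at ten times that concentration and taken through the standards. Any rapid initial settling should therefore be over, and fouling severe enough to separate the groups would already have appeared as steadily shrinking triplicates during calibration.

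Slight drift is possible, but it is unlikely to alter the outcome. Treat the three solutions per material as the replicates, averaging the readings for each, and expect equivalent recovery from both containers.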